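A designed protein can remain helical near boiling point and still fail to grip its target. Its helices are possibly folded but wrongly arranged, which would explain why a distant crosslink sometimes strengthens binding greatly. Designers must therefore choose variants by measured affinity instead of heat resistance.

Algae stored for months can keep a respectable Fv/Fm, a fluorescence ratio describing their photosynthetic machinery's potential efficiency. Test them under light, however, and electron transport may be undetectable. Both measurements show that equipment is present, and both are too generous as evidence that it does its work.

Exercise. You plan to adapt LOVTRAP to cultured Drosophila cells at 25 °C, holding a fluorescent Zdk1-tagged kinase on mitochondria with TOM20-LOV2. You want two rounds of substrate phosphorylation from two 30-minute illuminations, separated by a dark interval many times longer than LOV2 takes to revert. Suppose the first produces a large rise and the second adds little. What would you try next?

Solution. The schedule treats a reverted anchor as a reloaded one. Yet LOV2 in its dark state, like the folded protein or the fluorescing photosystem, has met only one condition for working. It must also be accessible, and the cargo mobile. If the kinase stayed in the cytosol, the second exposure would have little to release, and you might wrongly infer that the pathway had adapted.

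This is only a suspicion for a new cargo in fly cells. In human cells, however, plain TOM20-LOV2 releases Zdk1-GEF-H1 efficiently and takes it back poorly, with aggregation the probable reason. So first follow the kinase through one full exposure and about half an hour of darkness, looking for aggregates and comparing each cell's bleach-corrected cytosolic signal with baseline.

If it returns fully, keep the anchor and allow at least the measured recovery time. Otherwise, try inserting moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even that gives recovery in only about half of cells with GEF-H1, so record at least twice your target, compare rounds only in cells that reload, and report the rest.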